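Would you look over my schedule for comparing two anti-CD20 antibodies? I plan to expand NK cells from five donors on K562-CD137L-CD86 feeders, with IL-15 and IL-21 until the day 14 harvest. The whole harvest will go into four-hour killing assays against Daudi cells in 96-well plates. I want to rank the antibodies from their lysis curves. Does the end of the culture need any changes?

NK cells grown this way and harvested straight from cytokines cause weight loss a day or two after transfer into NOG-IL-15 mice, especially irradiated ones. That is why cells destined for those animals are washed and rested without cytokines for 2–4 days. Your entire harvest goes into plates, so there is no recipient to protect. Keep both cytokines in until day 14, harvest all donors alike, and titrate the two antibodies side by side at a fixed effector-to-target ratio, with no-antibody controls. Go ahead on your existing schedule.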